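Iron is added to oxygenase assays to keep the enzyme working. I've been reading that it can also turn a peroxide-containing product into an isomer, probably by splitting the oxygen–oxygen bond. The main peak then belongs to something the enzyme never made.

My other reading concerned clipping a fatty acid from a radioactive phospholipid with a bee venom enzyme. Some product can shed its labelled phosphate, probably because of a stray phosphatase, and become invisible. Both recipes do more chemistry than their users intend.

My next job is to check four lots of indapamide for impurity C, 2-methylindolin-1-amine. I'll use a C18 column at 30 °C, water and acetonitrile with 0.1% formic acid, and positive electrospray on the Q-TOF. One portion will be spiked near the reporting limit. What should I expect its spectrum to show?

I too have a sensitive molecule entering reactive surroundings, where it may become something else before I see it. My counterpart to the iron is probably the spray, and anything converted would vanish from the calculated mass window as the lipid vanishes from the radioactive trace. I could miss the spike, or clear a contaminated lot.

I couldn't deduce the new mass from my reading, but this amine is known to be able to lose two hydrogens. I expect mainly m/z 147.0917 and a weak 149.1073, perhaps absent at this level. I have no dependable ratio, so a fresh standard at low collision energy gets the final say.

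I'll extract each ion at ±0.003 Da and lead with 147.0917. Since the protonated degradant 2-methylindol-1-amine has an identical formula, I'll run that standard too, and report impurity C only where the retention time agrees.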